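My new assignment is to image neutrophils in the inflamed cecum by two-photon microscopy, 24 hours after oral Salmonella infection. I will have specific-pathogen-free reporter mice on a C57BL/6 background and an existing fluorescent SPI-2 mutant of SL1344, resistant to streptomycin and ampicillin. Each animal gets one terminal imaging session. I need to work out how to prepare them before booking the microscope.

Ordinarily I would pretreat with streptomycin, but that risks a lumen crowded with fluorescent bacteria above nearly quiet tissue. Intact SPI-1 does not guarantee that a SPI-2 mutant will cause colitis by 24 hours. I could waste sessions blaming the reporter or the optics.

Ampicillin gives stronger cecal pathology and about two orders of magnitude more fecal lipocalin-2 at my time point. The lipocalin-2 gap depends on resident microbes, which these mice have. An earlier, stronger push from the SPI-1 invasion genes is most likely part of the story.

Our mutant already tolerates ampicillin. Two days before imaging, I will therefore gavage 20 mg of the sodium salt in 50 µL sterile water. After 24 hours I will take a baseline pellet and give 5 × 10^7 CFU orally. Before imaging, I will collect feces for plating and lipocalin-2, expecting the latter to lie far above 200 ng/g, since visible bacteria prove only colonization. I will book the microscope for 48 hours after the ampicillin dose.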